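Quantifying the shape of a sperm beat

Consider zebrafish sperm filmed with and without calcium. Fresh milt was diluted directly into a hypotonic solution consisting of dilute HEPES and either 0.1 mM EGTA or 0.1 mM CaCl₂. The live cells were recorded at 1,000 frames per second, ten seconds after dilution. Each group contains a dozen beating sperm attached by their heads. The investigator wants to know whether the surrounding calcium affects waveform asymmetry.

Fit tangent angle against arc length for each flagellum, using a complete beat. Trace at least five frames spread over one cycle, pool the angles, and fit θ(s) = κs + b. Opposing bends largely cancel over the cycle, leaving |κ| as the measure of asymmetry. Residuals should swing evenly about zero, and skewed residuals call for separate fits to different regions.

A calcium comparison needs additional preparation when sperm have been demembranated and depend on ATP from the bath. There, more ATP produces faster beating in fewer cells, especially at high calcium, so the concentration is chosen by titration in calcium. These sperm, however, were activated alive without detergent. They retain their membranes and supply their own ATP, so there is no reactivation mixture to adjust, and the recordings can be analyzed as collected.

Compare |κ| between groups in the ordinary way, accounting for cells that share a male, and report the difference with its uncertainty. The result describes external calcium, since intact cells regulate the concentration around their axonemes.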